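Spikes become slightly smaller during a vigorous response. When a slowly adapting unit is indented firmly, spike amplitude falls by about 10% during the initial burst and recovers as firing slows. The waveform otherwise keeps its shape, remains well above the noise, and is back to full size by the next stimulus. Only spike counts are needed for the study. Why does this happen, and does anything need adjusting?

This is normal, and nothing needs adjusting as long as the smaller spikes are still being counted. A 10% drop that follows firing rate, preserves the waveform and recovers between stimuli is what a healthy fiber does.

During a fast burst, each spike arrives before the axon has fully recovered from the last. Some sodium channels are still inactivated, so the next action potential draws a little less current, and your extracellular electrode sees a smaller signal. As the intervals lengthen, the channels recover and the amplitude returns. Each smaller spike is still one propagated action potential and counts the same as any other.

The only thing I'd check is that your software agrees. Take one of the strongest responses, expand the initial burst, and compare the event markers with the raw trace. A simple threshold at around half to two thirds of the full spike height, provided that clears the noise and any other units, will catch everything. Template matching can be fussier and may reject the smaller spikes or assign them to a second unit. If so, widen the amplitude tolerance to about 20% or merge the two clusters, and apply the same rule across groups.

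If every spike has a marker, keep your stimuli and settings as they are and carry on recording.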